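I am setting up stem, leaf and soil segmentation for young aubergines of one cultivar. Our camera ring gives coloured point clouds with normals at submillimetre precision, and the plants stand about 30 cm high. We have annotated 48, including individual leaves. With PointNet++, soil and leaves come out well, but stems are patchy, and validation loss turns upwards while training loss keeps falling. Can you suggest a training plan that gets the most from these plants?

Your network is overfitting, and I would first search coordinate jitter well beyond anything physically realistic. Submillimetre noise may change almost nothing. Noise of 4-11% of height, about 12-33 mm here, can raise stem F1 by something like 15 points. The likely, though unproven, reason is that positions become too unreliable to memorise, so the network uses other features.

1. Split by plant, for example into 34 for training, seven for validation and seven left untouched.
2. Scale every plant to unit height and calculate normals before adding any noise.
3. On each training load, replace every coordinate x with x + σz, drawing a separate standard normal z each time. Switch off any default clipping. Do not alter colours, normals, labels or evaluation clouds.
4. Train at σ = 0, 0.02, 0.04, 0.08 and 0.12 with several seeds each. Expect the larger settings to look like shapeless fuzz, and run them anyway.
5. Plot mean validation stem F1, since soil and leaves will mask the change in a class average. Extend the range if the curve is still rising, then pick a value within its flat region. Gaps of 0.02-0.03 are ties.
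6. Test fresh point subsampling every batch and rotation about the vertical axis, both of which can help substantially. Expect little from shifting, tilting or scaling whole plants.
7. Use your leaf labels to try rotating each leaf by up to 135° about the vertical through its base. Also try swapping about half the leaves between plants, matching order along the stem, base and direction. Compare anything that resamples against resampling alone.
8. Verify that validation loss no longer turns upwards, then score the untouched plants once.

This advice rests on limited evidence, and the gains may shrink when combined or with early stopping. If you later use only coordinates or recompute normals after jittering, heavy noise could hurt, so search again with small values included.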